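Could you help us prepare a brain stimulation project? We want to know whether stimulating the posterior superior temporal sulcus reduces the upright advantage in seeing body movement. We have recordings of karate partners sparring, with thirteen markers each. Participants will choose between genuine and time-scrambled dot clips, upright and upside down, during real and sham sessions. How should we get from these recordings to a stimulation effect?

First secure an upright advantage for stimulation to reduce, which means scrambling the joints within each limb. Sliding intact limbs against each other gives similar thresholds in both orientations, probably because the scrambled fighters still look human. You could then wrongly conclude that stimulation does nothing.

1. Keep three random three-joint limbs per fighter and drop the head, in all clips.
2. Pick target and comparison segments independently, each lasting S = 1.5 seconds.
3. At strength k, sample three offsets within ±kS/2. Reuse that trio in every limb of the scrambled figure, shuffling which joint receives which.
4. Display half the trajectories at a time, relocating dots asynchronously every 120 milliseconds.
5. Staircase k separately for each orientation and session, always flipping both clips together.
6. Divide inverted by upright 75 percent thresholds, and compare each participant's real and sham ratios.

Support for this recipe is narrow, so check it before stimulating anyone. Look for a ratio around two, falling to around one when each whole limb takes one of the offsets.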